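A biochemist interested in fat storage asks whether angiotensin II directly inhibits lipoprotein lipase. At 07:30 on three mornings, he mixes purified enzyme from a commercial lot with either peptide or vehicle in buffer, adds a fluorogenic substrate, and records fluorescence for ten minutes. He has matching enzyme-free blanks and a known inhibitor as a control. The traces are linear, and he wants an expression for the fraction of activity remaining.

Divide the blank-corrected slope with peptide by the blank-corrected slope with vehicle. Each trace rises at m = kv + b, where v is reaction rate, k is fluorescence per unit product and b is background drift. With k unchanged, subtracting b and dividing leaves v(peptide)/v(vehicle).

An early start matters when living rat perirenal fat must relay the hormone's signal to lower lipase mRNA, since tissue removed at lights-on can be unresponsive. Purified enzyme involves neither signaling nor transcription, so his morning runs stand and the ordinary ratio answers his question.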